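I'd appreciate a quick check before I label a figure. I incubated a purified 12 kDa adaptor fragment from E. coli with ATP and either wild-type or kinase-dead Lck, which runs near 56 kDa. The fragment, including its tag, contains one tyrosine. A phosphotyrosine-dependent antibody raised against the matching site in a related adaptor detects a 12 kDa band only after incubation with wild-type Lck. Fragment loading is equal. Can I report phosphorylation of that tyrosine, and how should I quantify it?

Yes, you can name the residue. An active-versus-dead comparison leaves the site uncertain when the detected protein has several phosphorylatable tyrosines, as an autophosphorylating kinase often does. All of them lose phosphate in the dead control, and an antibody may bind any of them, however well its intended epitope matches.

Your fragment has only one tyrosine, so there is no second phosphotyrosine on it to explain the band. Autophosphorylated Lck runs far above it, and the dead-enzyme reaction shows that the signal depends on Lck activity. You do not need a phenylalanine mutant or mass spectrometry for this assignment.

Go ahead with ordinary densitometry.

1. Use an exposure within the linear range and measure the 12 kDa band.
2. Subtract the signal at that position in the kinase-dead lane.
3. Divide by the total fragment signal, and summarize across independent reactions.

State that Lck phosphorylates the fragment on its sole tyrosine in vitro, and identify the antibody. Label the axis as relative phosphorylation, since these ratios do not give the percentage of molecules modified.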